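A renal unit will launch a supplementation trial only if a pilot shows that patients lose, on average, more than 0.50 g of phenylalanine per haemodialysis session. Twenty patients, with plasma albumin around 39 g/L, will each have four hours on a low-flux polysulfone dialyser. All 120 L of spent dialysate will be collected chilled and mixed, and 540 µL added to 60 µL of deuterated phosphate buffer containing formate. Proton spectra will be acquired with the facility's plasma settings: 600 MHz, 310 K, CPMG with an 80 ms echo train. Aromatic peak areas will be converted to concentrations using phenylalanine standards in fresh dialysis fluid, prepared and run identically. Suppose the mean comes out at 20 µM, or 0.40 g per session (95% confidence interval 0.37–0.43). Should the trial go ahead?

Your threshold of 0.50 g in 120 L corresponds to about 25 µM, so the trial is justified only if the assay is missing at least a fifth of the phenylalanine. Could it be? An 80 ms CPMG train suppresses anything that relaxes quickly, including small molecules exchanging on and off albumin, and in plasma that can weaken the phenylalanine signal relative to a protein-free standard. But the 39 g/L of albumin is on the blood side of a low-flux membrane, which passes essentially none. Your samples, like your standards, are practically free of protein, so that worry falls away.

Incomplete relaxation between scans and ordinary decay during the echo train also reduce peak areas, but standards in dialysis fluid run identically lose the same fraction. The 10% dilution with buffer cancels for the same reason. Formate from the patients could distort a calculation that relied on the added formate as a concentration reference, but you are calibrating against phenylalanine itself, and the formate singlet near 8.45 ppm is well clear of it. As for losses before measurement, collecting and mixing the whole volume removes the problem of concentrations falling during the session, and chilling limits bacterial consumption.

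Then there is the question of whether everything between about 7.3 and 7.45 ppm is phenylalanine. Uraemic dialysate contains other aromatic solutes. Hippurate lies mostly downfield, but phenylacetylglutamine accumulates in kidney failure, dialyses readily and has phenyl protons in that same window. Standards in fresh fluid would not correct for it, so there is a real risk that 0.40 g is an overestimate. That would matter if you published the figure as phenylalanine alone, but removing any such contribution takes you further below the threshold.

Sampling uncertainty does not close the gap either, since the upper confidence limit is 0.43 g. I am confident that the pilot fails the unit's criterion, and the trial should not go ahead.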